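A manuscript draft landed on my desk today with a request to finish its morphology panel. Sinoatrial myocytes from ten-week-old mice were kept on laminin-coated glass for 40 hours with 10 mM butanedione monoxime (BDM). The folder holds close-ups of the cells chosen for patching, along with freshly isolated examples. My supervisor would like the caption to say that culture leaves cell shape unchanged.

I cannot support that caption with cells picked for patching. BDM can leave enough handsome spindles for recordings while overall length and spindle fraction fall, just as they do without a supplement.

For a preserved population, my choice is 20 µM (S)-nitro-blebbistatin, which holds both measures. With roughly 6.5 µM ordinary blebbistatin, I would expect normal lengths and slightly fewer spindles. Experience elsewhere is mixed, so the new panel needs to test this in our hands.

I will divide each isolation among those two drugs, BDM and no drug, then photograph random wide fields at plating and at 40 hours. Spindle percentage will be 100 times the elongated count divided by the total, with every rounded cell in the denominator. Cells per field will reveal detachment. I will also trace midline lengths and state whether round cells contribute. Both plots belong in the figure, starting at zero, because spindles can remain long while becoming scarce.

About three pilot isolations should tell me how many we need. The caption can wait for those measurements.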